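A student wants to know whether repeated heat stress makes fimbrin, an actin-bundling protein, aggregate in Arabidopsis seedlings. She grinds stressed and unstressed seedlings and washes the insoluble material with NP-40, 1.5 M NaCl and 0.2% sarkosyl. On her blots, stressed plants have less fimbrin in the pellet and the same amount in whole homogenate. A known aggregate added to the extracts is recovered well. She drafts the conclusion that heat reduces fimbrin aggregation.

Question 1. What else could the weaker band mean?

Answer: These washes can leave actin filaments in the pellet, probably with working fimbrin attached. If that pool is much larger than the aggregated pool, its loss lowers the band even when aggregates accumulate. For now she should report possible loss of cytoskeleton-bound fimbrin, with aggregation unresolved and possibly increased.

Question 2. Why is recovery of the added aggregate insufficient?

Answer: It shows that aggregates stay in the pellet, but says nothing about whether functional protein leaves. She also needs an actin blot.

Question 3. Which experiment would address aggregation?

Answer: She should pilot a cold, stringent extraction using 0.5% Triton, 1.6 M sucrose, 16 hours in 1 M NaCl with DNase I, and 0.5% sarkosyl. She strengthens the washes if actin is detectable and eases them if the known aggregate vanishes. She then compares groups using that pellet. Evidence for such reversals is narrow, so blotting total, mild and stringent fractions together will show whether one occurs in her plants.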